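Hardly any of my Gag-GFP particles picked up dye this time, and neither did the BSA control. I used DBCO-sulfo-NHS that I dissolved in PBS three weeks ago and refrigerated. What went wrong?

Your DBCO-sulfo-NHS has almost certainly hydrolysed. The ester lasts only hours in PBS, even refrigerated, so after three weeks it could no longer attach DBCO to amines, leaving your azide dye nothing to click onto. That explains why the BSA failed too.

Discard the solution and repeat with these conditions:

- Warm the powder to room temperature before opening, then dissolve it at 10 mM in anhydrous DMSO just before use.
- Have the particles in PBS or HEPES at pH 7.5 to 8.3, free of Tris, glycine and sodium azide. Amines compete for the ester, and azide consumes DBCO.
- Use your previous working concentration, or start at 0.1 to 0.5 mM for an hour at room temperature, with no more than 5% DMSO.
- Quench with 50 mM Tris and remove excess DBCO by size exclusion before adding dye.

Try BSA first with a 20-fold molar excess of ester. After desalting, absorbance near 309 nm confirms that DBCO has attached. If it's absent, check the buffer and open a new vial. If it's present but labelling still fails, replace the azide dye.

The failed particles should still have free amines, so you can clean them up and relabel them if they're intact. Judge the repeat by the fraction of GFP spots carrying dye, since co-purified extracellular vesicles can take most of the label even with fresh reagent. In future, store the reagent dry and desiccated at −20 °C.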